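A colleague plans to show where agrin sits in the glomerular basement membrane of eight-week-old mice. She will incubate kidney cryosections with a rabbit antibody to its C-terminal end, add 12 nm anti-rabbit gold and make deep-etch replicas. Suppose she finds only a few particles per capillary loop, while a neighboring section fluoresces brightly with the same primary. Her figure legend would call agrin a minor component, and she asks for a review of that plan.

This antibody followed by a 12 nm gold secondary labels mouse glomerular basement membrane very sparsely, even though fluorescence detects agrin readily. A few particles therefore cannot justify her legend.

After the primary, she should wash, apply unconjugated goat anti-rabbit IgG as a bridging antibody, and wash again. She should then apply 12 nm anti-goat gold at 1:15 for two hours. Goat serum must stay out of the block because that gold binds goat IgG. This sequence reveals agrin's two layers, so she should make her figure from bridged sections.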